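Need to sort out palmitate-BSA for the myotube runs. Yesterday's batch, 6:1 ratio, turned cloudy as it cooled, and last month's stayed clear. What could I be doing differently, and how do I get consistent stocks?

Most likely some palmitate never bound to the BSA and came out as it cooled. A 6:1 ratio is close to albumin's practical capacity, so small differences matter, especially the palmitate cooling in the pipette or going in too quickly. Next I'd check the BSA, since a different lot, a bottle that isn't fatty acid free, or a weighing error can leave too few binding sites. The other candidate is overheated BSA, which can start aggregating above about 50°C.

To tell them apart, warm a sample to 37°C for 30 minutes with mixing. Haze that lessens suggests free palmitate, while cloudiness in a matching BSA-only control points to the protein. Either way, remake the batch, because filtering it would leave you with an unknown dose.

For 100 mL of 1 mM palmitate at 6:1, dissolve 1.13 g of fatty acid free BSA in 150 mM NaCl to make 50 mL, filter, and hold at 37°C. Separately, heat 27.8 mg of sodium palmitate in 40 mL of 150 mM NaCl to 70°C until completely clear. Add it to the stirring BSA in roughly 5 mL portions, transferring each promptly so it can't cool on the way. Stir for an hour at 37°C, keeping it below 40°C, then adjust to pH 7.4 and make up to 100 mL with saline. Check temperatures in the liquid itself, and make sure you have the sodium salt, as the free acid won't dissolve this way.

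Prepare the BSA control alongside it and freeze both at minus 20°C in single-use glass vials. Use them within about a month, thawing at 37°C, and stick to one BSA lot.

If it still clouds, drop to 3:1 or 4:1, which is much more forgiving. That lowers the unbound palmitate your myotubes see at the same total concentration, so keep one ratio throughout a series. A colorimetric NEFA assay on each batch will confirm that your doses match.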